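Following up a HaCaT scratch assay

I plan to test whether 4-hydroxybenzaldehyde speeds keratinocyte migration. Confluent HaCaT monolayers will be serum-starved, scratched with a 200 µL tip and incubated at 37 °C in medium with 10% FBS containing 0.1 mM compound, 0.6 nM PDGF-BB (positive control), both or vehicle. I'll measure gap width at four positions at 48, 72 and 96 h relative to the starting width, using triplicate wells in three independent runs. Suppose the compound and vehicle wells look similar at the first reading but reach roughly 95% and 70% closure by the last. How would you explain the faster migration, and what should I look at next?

The obvious reading is that 4-hydroxybenzaldehyde makes keratinocytes move faster, giving 95% closure against 70%. But a gap also fills through cell division, and this design cannot separate the two.

For division to explain the difference, the cells would need enough time and stimulation to multiply, and they have both. HaCaT cells double roughly once a day in 10% FBS, and the earlier starvation stops restraining them once serum returns. Even with crowding behind the edge, 96 hours allows several rounds of division near the wound, so a modest growth advantage could produce your 25-point difference. The timing adds to the suspicion. A direct effect on motility would usually show within the first day or two, whereas wells that match at 48 hours and separate later fit a compounding difference in cell number. Delayed migration remains possible, and PDGF-BB cannot settle the matter because it can promote both processes.

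Next, repeat the assay in low serum with division blocked, for example by a mitomycin C pretreatment titrated to stop growth without killing cells. Image frequently over the first 24 hours and continue to 48 hours or beyond while cells remain healthy. In parallel, measure EdU incorporation and cell counts under your original conditions, and track edge cells by time-lapse.

For now, you would have shown faster closure, quite possibly through proliferation. Pursue migration mechanisms only if the advantage survives with division blocked.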